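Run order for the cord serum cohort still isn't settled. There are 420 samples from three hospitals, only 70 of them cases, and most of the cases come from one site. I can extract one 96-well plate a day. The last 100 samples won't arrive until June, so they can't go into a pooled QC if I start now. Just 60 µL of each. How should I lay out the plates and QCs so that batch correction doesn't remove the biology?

Give every plate the same mix of hospitals and, within each hospital, the same proportion of cases. If you can, wait until June and run everything together, since extraction takes only six days. I'd use six plates of 70 samples, each with 11 or 12 cases. That leaves room for 12 pooled QCs, four reference serum aliquots, three blanks and a few duplicates. Randomise well positions, and inject in small shuffled blocks, keeping each case near controls from its own hospital.

If you must start now, get the site and case status of the late 100 first. If they resemble the rest, run four plates now and hold back 40 samples to mix into two June plates. If they are mostly cases or from one hospital, hold back enough comparable samples to balance them, or wait. Their absence from the pool matters little, because the QC needs to be representative and identical throughout, and needn't contain everyone.

From each 60 µL, I'd extract 20 µL with 80 µL of cold solvent containing labelled standards, give 10 µL to the pool and freeze the rest, all at one thaw. The first 320 would give 3.2 mL, enough for all six plates plus conditioning and a dilution series. Store it at -80 °C in single use aliquots, including June's. Re-extract about 15 early controls in June as a bridge, bearing in mind their extra thaw.

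Fit drift and plate corrections to the pooled QCs only, and judge them on the reference serum and repeats, which weren't used in the fit. Avoid centring by hospital or running ComBat on site, since that would remove part of the case difference. Instead, include site and plate alongside case status in the final model.

No layout can undo differences in collection between hospitals, so ask for processing delays and record haemolysis now. Then check that your main hits hold within the hospital that supplied most of the cases.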